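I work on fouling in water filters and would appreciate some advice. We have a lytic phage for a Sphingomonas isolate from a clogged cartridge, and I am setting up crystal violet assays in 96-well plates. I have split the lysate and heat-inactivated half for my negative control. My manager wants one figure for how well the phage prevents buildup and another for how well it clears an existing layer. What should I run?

The most important change is to add wells given plain medium and calculate both figures against them. Heat-inactivated lysate can encourage biofilm on its own. Should it double the staining, for instance, a useless phage would appear to cut fouling in half. You could even recommend a preparation that makes fouling worse.

1. Seed 200 µL per well, taking an OD600 of 0.15 as a starting point for your isolate. Leave some wells cell-free as blanks.
2. At every addition time, give separate groups 10 µL of live lysate containing about 10^6 PFU (P), 10 µL of heated lysate at the same dilution (H), or 10 µL of medium (U).
3. For prevention, dose different wells at 0, 3, and 6 hours, and finish at 24 hours. For clearance, dose day-old biofilms and finish separate sets at intervals over the next 24 hours.
4. Record OD600, then wash, stain, and read all groups alike. Repeat with independent cultures.
5. From each experiment's blank-corrected means, calculate 100 × (P − U) / U for each time. These are the figures for your manager, and a negative value means less fouling.
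6. Present the heated lysate beside them as a second treatment, using 100 × (H − U) / U.
7. Work out H/U. Other groups have had inconsistent results, and your isolate may not respond at all. Your original control would give the same answer only if this ratio is about one.

You can still compare P with H to learn whether heating matters, but that does not cleanly isolate infection. To distinguish particles from debris, include purified phage or phage-free lysate.

Finally, extra staining can accompany successful infection. If you see it, check whether OD600 fell and examine the surface for dead cells and extracellular DNA, which may help survivors stick.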